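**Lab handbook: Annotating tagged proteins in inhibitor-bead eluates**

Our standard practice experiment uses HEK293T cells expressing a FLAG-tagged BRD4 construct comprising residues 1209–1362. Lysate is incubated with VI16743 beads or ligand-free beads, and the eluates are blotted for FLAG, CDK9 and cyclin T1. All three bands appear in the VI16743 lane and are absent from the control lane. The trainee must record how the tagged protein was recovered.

1. Check which domains the protein contains, because they determine the possible routes onto the beads. VI16743 and various other kinase ligands enrich full-length BRD2, BRD3 and BRD4 together. Those proteins count as putative direct binders pending competition, even with CDK9 present and no obvious acetyl-lysine mimic, because their bromodomains may bind the ligand. This construct contains only BRD4's C-terminal end. It has neither bromodomain, so that concern does not apply.

2. Confirm that FLAG is at the expected fragment size and absent from the control lane. This identifies the construct and shows that recovery depends on the ligand.

3. Look for the known partner. The fragment retains the motif that binds CDK9-cyclin T, and both partners are present, so the ordinary explanation fits.

4. Record "probably captured indirectly through CDK9-cyclin T" and continue as usual. Bromodomain competition and pocket mutants are unnecessary for a protein without those pockets.

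5. Apply this annotation only to the tagged fragment, because the FLAG blot does not report on endogenous BET proteins.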